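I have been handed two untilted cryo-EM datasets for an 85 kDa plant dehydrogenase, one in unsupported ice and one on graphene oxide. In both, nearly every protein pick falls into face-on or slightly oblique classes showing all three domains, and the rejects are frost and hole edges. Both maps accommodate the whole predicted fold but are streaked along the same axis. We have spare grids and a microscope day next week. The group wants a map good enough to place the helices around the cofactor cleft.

My first move is to collect a trial set at 30–35° tilt, because I need viewing directions that neither preparation supplies.

Could the existing movies spare me that? Sometimes they can. When a small protein looks truncated in unsupported ice but whole on graphene oxide, abundant partial molecules may conceal intact ones lying in other orientations. I would then remove the partial classes and repeat 2D classification with more classes before tilting anything. But my unsupported particles already show all three domains, and they lie the same way as those on the support. There is no partial majority to clear away, so the ordinary remedy for preferred orientation applies.

Here is my order of work.

1. I will load the unsupported grids, since the protein is whole there and a support would add background. I will look for thin ice that still holds particles, as tilting lengthens the beam's path and costs signal.
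2. I will record a modest tilted batch without a phase plate.
3. I will correct motion and estimate defocus locally, because height varies across a tilted image.
4. I will run routine 2D classification and look for new views with clear secondary structure. Sensible contrast transfer function fits alone will not tell me that the particles can be reconstructed.
5. I will refine the good particles and compare angular coverage, directional resolution and streaking with the untilted map. I will also check the helix count against the prediction.
6. I will commit the remaining time only if new views appear and the map improves.

Tilting can work at 85 kDa, although results differ between labs, and a more isotropic map may still have modest resolution. I will wait for the trial before promising anything about the cleft.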